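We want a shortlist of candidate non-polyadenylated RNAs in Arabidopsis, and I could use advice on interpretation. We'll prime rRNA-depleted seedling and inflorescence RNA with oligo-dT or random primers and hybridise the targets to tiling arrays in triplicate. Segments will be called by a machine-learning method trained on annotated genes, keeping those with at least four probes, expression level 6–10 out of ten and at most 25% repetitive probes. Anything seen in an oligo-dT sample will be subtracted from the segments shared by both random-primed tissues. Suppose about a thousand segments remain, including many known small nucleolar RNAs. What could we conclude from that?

Let's first ask whether a caller trained on annotated genes could overlook these RNAs. It could miss short or weak ones. At roughly 35-base spacing, four probes span about 130 bases, against roughly 70–250 for most small nucleolar RNAs. But recovering many of those shows that it can detect this class, and omissions would shorten our list without invalidating it. We aren't comparing species or estimating a total.

Next, could polyadenylated RNA survive subtraction? Oligo-dT priming can underrepresent sequence several kilobases from the tail, while random priming also picks up introns. A typical Arabidopsis mRNA is only about 1.5–2 kb, though, and we require strong signal in both tissues with no call in either oligo-dT sample. That should remove most ordinary messages, leaving some introns and distant 5′ ends that we can flag from the annotation.

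We can conclude that we have a credible shortlist enriched for abundant RNAs with little or no poly(A), with the small nucleolar RNAs serving as internal positive controls. It is neither a complete census nor a thousand distinct new genes. We should merge neighbouring segments, flag organelle-like sequences, and check our favourites by northern blotting of poly(A)-selected and unbound fractions.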